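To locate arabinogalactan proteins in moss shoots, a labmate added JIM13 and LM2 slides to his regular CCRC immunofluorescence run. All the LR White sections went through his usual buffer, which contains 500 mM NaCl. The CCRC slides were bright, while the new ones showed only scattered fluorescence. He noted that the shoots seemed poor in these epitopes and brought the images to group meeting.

His conclusion is premature, because that much salt can disrupt JIM and LM labeling while CCRC labeling stays strong. Before doubting the moss or the anti-rat secondary, he should repeat those slides with 100 mM NaCl in both the washes and the secondary diluent. Adjacent sections at 500 mM should run alongside, otherwise treated identically, with positive tissue and no-primary controls for each buffer. If specific fluorescence returns, he should adopt the lower salt for these probes. The evidence is a single laboratory's observation in Arabidopsis, so recovery is not guaranteed.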